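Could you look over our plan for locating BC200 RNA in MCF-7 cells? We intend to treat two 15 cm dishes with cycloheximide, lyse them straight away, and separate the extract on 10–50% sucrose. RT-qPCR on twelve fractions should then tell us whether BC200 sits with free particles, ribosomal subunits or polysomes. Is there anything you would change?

Cross-link the cells before lysis. BC200 associates with ribosome-containing complexes in cultured human cells, but your preparation will show it as a single light peak. Progressively more runs with subunits and polysomes as formaldehyde rises to 2%, well beyond the usual dose.

After cycloheximide, rock sets of dishes for 10 minutes at room temperature in serum-free medium containing 0, 0.5, 1 or 2% methanol-free formaldehyde. Add glycine to 100 mM, wash twice in cold PBS, and sonicate in detergent lysis buffer on ice. Clear, filter and load. If you can afford just one condition, use 2%.

Measure lysis yield and the proportion of BC200 from 40S downward, alongside an unrelated, comparably abundant cytoplasmic small RNA. Choose the smallest dose that lyses well and gets BC200 close to its best retention while the control stays light. Reduce it if the control follows along. Broader absorbance peaks are an acceptable price.

Because cross-linking may be incomplete, describe your percentages as comigration. Then confirm the association in unfixed cells by pulling down aptamer-tagged BC200, with the aptamer alone as control, and blotting for ribosomal proteins.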